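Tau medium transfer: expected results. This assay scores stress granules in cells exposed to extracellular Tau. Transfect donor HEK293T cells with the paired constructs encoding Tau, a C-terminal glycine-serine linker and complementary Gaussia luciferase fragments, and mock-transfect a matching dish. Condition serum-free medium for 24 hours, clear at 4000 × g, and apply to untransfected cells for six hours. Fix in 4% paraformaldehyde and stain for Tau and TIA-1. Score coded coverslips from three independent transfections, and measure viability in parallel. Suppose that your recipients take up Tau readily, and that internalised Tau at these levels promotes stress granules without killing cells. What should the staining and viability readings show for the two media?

I'll follow the Tau from the donors. Only a small fraction leaves the cells, and the 4000 × g spin removes cells and large debris while leaving soluble Tau, oligomers and small vesicles. Some will stick to plastic or be degraded after uptake, but I'm given that enough gets inside to act. Paraformaldehyde should retain it, and HEK293T cells have little Tau of their own. Some staining will be on the surface or in endosomes, so I'd score granules by TIA-1 and use confocal sections to locate Tau.

Could the luciferase fragments be responsible? They might alter folding or stabilise oligomers, but they would have to abolish Tau's activity to reverse the prediction, and that conflicts with the premise. An untagged Tau control would matter for establishing specificity, but the expected readings are the same.

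The spent, serum-free medium also travels with the Tau and could stress the recipients. The mock medium shares that history, though, and six hours is unlikely to produce enough background granules to hide an effect.

I therefore expect recipients of Tau medium to show punctate cytoplasmic Tau and a clearly higher proportion of cells with cytoplasmic TIA-1 granules, concentrated among the Tau-positive cells. The two stains may overlap, although promoting granules doesn't require Tau to enter them. Mock recipients should show little Tau, mainly nuclear and diffuse TIA-1, and few granules. Viability should be high and similar with both media.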